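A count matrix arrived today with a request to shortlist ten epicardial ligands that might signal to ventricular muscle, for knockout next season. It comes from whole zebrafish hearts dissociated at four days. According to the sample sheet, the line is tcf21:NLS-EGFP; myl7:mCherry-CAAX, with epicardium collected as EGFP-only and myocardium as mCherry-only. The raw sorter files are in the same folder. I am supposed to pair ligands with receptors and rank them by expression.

My ranking assumes that the epicardial column represents cells touching the ventricle, and “EGFP-only” makes me doubt that. Some of those very cells show weak mCherry in this line and would have been discarded. What remains probably leans toward the outflow tract. I could promote ligands from the wrong region and miss ventricular ones, and good wt1a or aldh1a2 counts would give no warning.

Before anyone raises knockouts, I will plot mCherry across all live green singlets in the raw files. I will also request sensitive confocal stacks of intact four-day hearts and tally double-positive and green-only cells by region, slice by slice. There is no established figure for this loss that I could borrow.

If the dim red cells are ventricular epicardium, I will ask for a new collection that retains them, with outflow tracts removed before dissociation and sarcomeric transcripts checked for doublet contamination.

Meanwhile, my shortlist is provisional. I will label its source as probably enriched for outflow tract epicardium, and I will not reject a ligand merely for low counts.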